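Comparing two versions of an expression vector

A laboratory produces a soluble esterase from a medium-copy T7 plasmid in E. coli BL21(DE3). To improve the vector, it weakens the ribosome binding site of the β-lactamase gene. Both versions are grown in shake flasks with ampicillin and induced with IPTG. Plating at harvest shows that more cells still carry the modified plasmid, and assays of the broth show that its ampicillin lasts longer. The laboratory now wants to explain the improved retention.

It is natural to conclude that the surviving ampicillin suppressed plasmid-free cells. However, making less β-lactamase also costs the cell less, and in induced T7 cultures essentially the whole gain can persist with no ampicillin present. An antibiotic-free comparison must therefore come before any claim about selection.

Grow each vector with and without ampicillin, both induced and uninduced. Sample at induction, every few hours, and overnight. Calculate retention as selective-plate colonies divided by plain-plate colonies, using a dose that kills the host but spares carriers. The weakened marker may require 20 µg/mL.

Subtract the original vector's retention from the modified vector's in each medium. Similar gains exclude longer selection as the explanation, whereas a gain that shrinks without ampicillin supports a role for it. Also measure how long the broth stays above the host's minimum inhibitory concentration, since even the longer-lived drug may fail early in production.

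Report a persisting gain as independent of selection. Reduced marker burden is its likeliest cause, though unproven, however costly the esterase seems by comparison.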